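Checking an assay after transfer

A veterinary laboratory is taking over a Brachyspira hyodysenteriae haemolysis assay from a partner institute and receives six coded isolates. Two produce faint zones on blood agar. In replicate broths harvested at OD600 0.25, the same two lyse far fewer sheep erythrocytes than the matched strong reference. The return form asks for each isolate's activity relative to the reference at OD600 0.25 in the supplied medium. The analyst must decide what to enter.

The natural first move is to compare the matched readings and report the two isolates as low, and here that is correct. A denser harvest is needed when "weak" describes an isolate's overall capacity, because some strains lag at 0.25 and reach the reference near 0.55. This form, however, defines the trait at one density in one medium, so later activity cannot alter the answer. Calculate percentage lysis from the absorbances as 100 × (sample − broth)/(detergent − broth), compare with the reference, and submit the results with the condition stated.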